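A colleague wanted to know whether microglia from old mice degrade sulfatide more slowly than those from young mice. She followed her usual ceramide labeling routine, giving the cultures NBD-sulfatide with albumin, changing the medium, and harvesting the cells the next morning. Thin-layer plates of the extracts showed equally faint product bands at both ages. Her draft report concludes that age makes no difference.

A product band in a cell extract arises when substrate enters, is cleaved, and the product stays put. Here entry was probably poor, and NBD-labeled products mostly escape into the medium. Two faint residues therefore cannot establish equal turnover.

She should repeat the work using FuGENE HD, a cationic reagent that can deliver anionic sulfatide as well as DNA. A 35 mm dish needs 1.5 µL, premixed with 5 nmol of NBD-sulfatide in 1.5 µL methanol. Following a 6-hour pulse and a wash, she should chase for 18 hours, recover the lipids from the chase medium on C18, and chromatograph them beside the cell extracts and standards.

Microglia can be loaded this way, but the roughly three- to fourfold advantage expected in astrocytoma cells is unverified for them. She can check by comparing both carriers for survival and cell-associated label per milligram of protein.

Finally, she should score galactosylceramide separately from free fatty acid. Microglia can release the latter even without arylsulfatase A, apparently by direct deacylation, so that band alone does not demonstrate the enzyme's activity.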